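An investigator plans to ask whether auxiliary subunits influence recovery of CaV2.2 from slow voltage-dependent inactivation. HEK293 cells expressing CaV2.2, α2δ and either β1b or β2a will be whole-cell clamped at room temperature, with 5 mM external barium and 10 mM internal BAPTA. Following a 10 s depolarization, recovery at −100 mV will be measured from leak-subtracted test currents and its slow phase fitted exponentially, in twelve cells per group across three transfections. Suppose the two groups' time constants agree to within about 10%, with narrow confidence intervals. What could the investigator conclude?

The two groups will not admit the same amount of barium. Channels containing β2a undergo much less fast inactivation than those containing β1b, so they carry more sustained current during a 10 s step. If entering ions caused appreciable inactivation, the recovery measurement could partly reflect that load.

That is unlikely under these conditions. Current-dependent inactivation of CaV2.2 works mainly through calmodulin, which barium activates poorly. In this channel family it also depends largely on a cell-wide rise in calcium, which strong buffering suppresses. Using barium with 10 mM BAPTA is therefore a sound way to isolate voltage-dependent inactivation. The result points the same way: if ion load governed recovery, the groups' unequal loads should separate their time constants. To produce the observed agreement, a load effect would have to cancel an opposite subunit effect almost exactly, and there is no reason to suppose that it does.

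The investigator can conclude that CaV2.2 recovers from slow voltage-dependent inactivation at essentially the same rate with β1b as with β2a, measured at −100 mV after a 10 s depolarization at room temperature. Because the confidence intervals are narrow, with twelve cells per group drawn from three transfections, this is positive evidence of similarity. Reporting the ratio of the time constants with its confidence interval will show how small any remaining difference must be.

The finding is informative because these subunits have very different effects on fast inactivation. It suggests that exit from the slow inactivated state is governed by a step largely insensitive to which of the two is bound. The conclusion concerns the rate of slow recovery, so the fraction of channels entering that state may still differ. Since both groups contain a β subunit and α2δ, it is best stated as a lack of any substantial difference between β1b and β2a.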